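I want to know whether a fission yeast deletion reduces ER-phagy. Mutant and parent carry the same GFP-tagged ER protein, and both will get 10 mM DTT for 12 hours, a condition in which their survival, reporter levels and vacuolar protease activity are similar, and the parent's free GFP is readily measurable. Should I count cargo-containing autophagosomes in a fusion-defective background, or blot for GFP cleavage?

Many would fear that the mutant simply dies in DTT, but similar survival answers that. The subtler issue is that your signal needs processing by stressed cells, and a treatment can depress such a signal independently. Sugar, for instance, can lower carbon dioxide release from soil organic matter while decomposition possibly carries on.

To distort a comparison, though, the processing must differ between its arms. That is the danger when ranking DTT against starvation: DTT can inhibit the vacuolar proteases that release GFP, so that ranking needs microscopy. Your strains share one treatment and have similar protease activity, so any handicap falls on both.

Go with the blot. Harvest the strains together, calculate free GFP / (free GFP + full-length protein), and compare across independent cultures. A consistently lower fraction in the mutant would support reduced ER-phagy.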